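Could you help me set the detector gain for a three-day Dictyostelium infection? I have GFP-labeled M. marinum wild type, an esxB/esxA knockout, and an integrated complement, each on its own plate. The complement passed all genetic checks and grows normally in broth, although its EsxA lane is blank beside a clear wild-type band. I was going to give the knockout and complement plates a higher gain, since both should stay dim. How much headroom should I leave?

Leave enough for the complement to become as bright as wild type. Very little EsxA appears to support intracellular growth, so a correct clone can rescue while remaining below your blot's detection limit. A gain suited to the knockout could saturate its later readings.

Run a pilot with all three strains, choose a gain that keeps the brightest final wells comfortably in range, and use it on every plate. Evidence for rescue without a band is limited, so use that pilot to check your clone's fold change against both controls too.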